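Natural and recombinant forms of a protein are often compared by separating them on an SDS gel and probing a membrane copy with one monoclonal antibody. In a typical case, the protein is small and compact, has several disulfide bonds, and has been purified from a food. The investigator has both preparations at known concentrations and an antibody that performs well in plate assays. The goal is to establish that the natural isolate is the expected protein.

Blot the natural isolate both reduced and non-reduced, and adopt whichever condition reveals it. The reason lies in how a band arises. Roughly,

signal = amount on the membrane × recognition × detection efficiency.

Recognition depends on both the protein's source and its treatment. Two sources and two treatments give four separate values. A recombinant lane tests just one of them, and an ELISA tests none. Disulfide content does not predict them either.

Any one value can be effectively zero. Monoclonal 1C4 binds blotted recombinant Ara h 2 under both treatments, yet can miss the roasted peanut form altogether until it is reduced. Reduction is therefore the default for that pair. The evidence extends no further, and some antibodies need the disulfides intact.

To test all four values, prepare each protein in SDS buffer with either 75 mM DTT or none. After 10 minutes at 95 °C, run 2 µg portions, keeping the treatments apart. Confirm protein presence on a duplicate Coomassie gel. A correctly sized antibody band after reduction supports identity despite a blank counterpart.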